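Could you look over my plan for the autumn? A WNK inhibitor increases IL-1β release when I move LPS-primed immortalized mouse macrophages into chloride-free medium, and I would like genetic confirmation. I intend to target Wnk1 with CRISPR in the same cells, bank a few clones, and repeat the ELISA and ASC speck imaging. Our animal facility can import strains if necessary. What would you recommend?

Banking CRISPR clones is the standard route, but here it is likely to leave you with only wild-type and heterozygous cells. The heightened NLRP3 response you hope to measure probably kills nulls as they grow, though that explanation remains an inference. Parents without NLRP3, ASC or caspase-1 yield around 20% nulls, but would abolish your IL-1β response. You should therefore delete the gene just before each experiment.

1. Import homozygous floxed Wnk1 mice carrying CreERT2, and immortalize their macrophages.
2. Expand and freeze the cells while Wnk1 is still intact.
3. Treat a fresh batch with 4-hydroxytamoxifen for 48 hours, choosing the dose by WNK1 immunoblot. Aim for thorough deletion, since one allele still restrains NLRP3.
4. Prime and challenge the whole population promptly, without cloning it.
5. Include identically treated CreERT2 cells with unfloxed Wnk1, and measure LDH release alongside IL-1β and specks.

Primary macrophages from homozygous floxed LysM-Cre mice are viable and would also serve. With either source, expect chloride-free medium to activate primed nulls more strongly than controls.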